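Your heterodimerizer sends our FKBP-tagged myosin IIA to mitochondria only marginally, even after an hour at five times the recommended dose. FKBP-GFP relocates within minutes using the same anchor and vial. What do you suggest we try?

The likeliest explanation is that most of your myosin IIA is assembled into filaments bound to actin, leaving little free to reach mitochondria. Your FKBP-GFP result shows that the compound and anchor work, so return to the recommended dose and try the following in order.

1. Free up the myosin. Pretreat with 10 µM Y-27632 for 30 minutes, then add heterodimerizer. Much better recruitment points to filament assembly as the obstacle. You can then wash out the inhibitor with heterodimerizer still present. Include a washout control without heterodimerizer, since ROCK inhibition itself alters contractility. If myosin stays on actin, depolymerize the actin with 500 nM latrunculin A alongside heterodimerizer for about 15 to 20 minutes. Use the same washout and control, imaging immediately as actin regrows. Myosin filaments can persist without actin, so check for recruitment before washing.

2. Increase anchor capacity. If recruitment is best in cells with dim myosin and bright anchor, use about three times as much anchor plasmid as myosin plasmid.

3. Check the tag. If even diffuse myosin stays put, blot for FKBP to confirm that the fusion is intact, then try a longer flexible linker or the other end of the heavy chain.

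If your aim is loss of function, untagged endogenous myosin IIA may keep working even after good recruitment, so you'll probably need a homozygous knock-in or a knockout background. Should recruitment remain poor, a degron offers isoform-specific removal over hours, while para-aminoblebbistatin acts within minutes if inhibiting other myosin II isoforms is acceptable.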